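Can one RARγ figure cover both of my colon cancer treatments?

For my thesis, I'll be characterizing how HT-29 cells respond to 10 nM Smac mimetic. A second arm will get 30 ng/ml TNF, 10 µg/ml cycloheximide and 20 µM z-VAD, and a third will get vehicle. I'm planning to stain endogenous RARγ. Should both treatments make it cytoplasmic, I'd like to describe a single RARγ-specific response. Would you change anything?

Best answer: Stain RARα too, in all three arms, using the same HT-29 cultures and staining method. RARγ can leave while RARα stays mostly nuclear, or both can leave, and RARγ staining looks similar in either case. Establish both resting patterns, then fix all arms together at two hours and several other times before rupture. Smac mimetic alone does release RARγ in these cells, but similar movement with the cycloheximide cocktail would not establish a common mechanism. Describe each arm separately, reserving "selective" for those where RARγ moves and RARα remains nuclear.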